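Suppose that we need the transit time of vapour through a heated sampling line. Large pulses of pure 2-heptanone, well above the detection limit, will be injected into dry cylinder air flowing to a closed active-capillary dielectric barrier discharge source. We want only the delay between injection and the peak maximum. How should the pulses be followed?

Detection here is itself a reaction, and may create signals that get misassigned. In DNA footprinting, a modified thymine is unexpectedly cut, for unknown reasons, and its extra bands are mistaken for other positions.

This source can certainly create extra signals. In very dry air, proton transfer from m/z 29, probably N₂H⁺, can prevail over NO⁺ addition and fragment small ketones almost completely, so scans resemble collision-induced spectra of the protonated molecule.

That misleads only when the answer depends on an ion's identity or abundance. Here there is one compound, and we want a time. Fragments form after the vapour has travelled the line, so they peak when it arrives. Keep the dry air, choose the strongest unsaturated ion signal that rises with each injection, and average the delay over several pulses.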